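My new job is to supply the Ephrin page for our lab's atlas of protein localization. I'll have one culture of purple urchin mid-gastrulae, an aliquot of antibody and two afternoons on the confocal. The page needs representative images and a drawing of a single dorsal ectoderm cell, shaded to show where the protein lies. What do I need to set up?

Normally I'd reach for cold methanol or buffered formaldehyde and trust the result once the dorsal side lit up. That check is too weak here, because the right tissue stains even when the picture of each cell is incomplete.

These cells have cytonemes, actin-containing strands running from the basal surface into the blastocoel. With PEM, the cytoskeleton-stabilizing buffer, most of the visible dorsal Ephrin is on them. The routine fixatives don't show them, on limited and qualitative evidence, so I could end up shading only the cell body.

Could PEM be making the strands? No, living embryos have them. Perhaps the other fixatives destroy them, or perhaps they survive with their Ephrin extracted or masked. I'd choose PEM in either case.

First, then, I need the fixative right. It's conventionally formaldehyde in PIPES, EGTA and magnesium, but I can't assume all recipes are equivalent, so I'll copy an established sea urchin one. Twenty minutes in a modified PEM works. The effect is known in my species with just one antibody, so I'll also fix a portion our usual way and image it with the same settings.

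Second, I'll wash in PBS, block and stain, including phalloidin to see that Ephrin-positive strands contain actin.

Third, I'll locate the basal surface with DIC and take sections with the ectoderm in profile. The strands are only 0.1–0.2 µm across but up to 15 µm long, so I mustn't crop the blastocoel tightly.

Fourth, I'll inspect the ventral ectoderm. It has cytonemes without Ephrin, which gives me a negative control within each embryo.

If even phalloidin shows no strands, I'll look at live embryos expressing Lifeact-GFP or membrane GFP before saying there are none.

The caption will describe location only, since these images can't show that signaling needs cytonemes. I'll base the drawing on the PEM sample.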